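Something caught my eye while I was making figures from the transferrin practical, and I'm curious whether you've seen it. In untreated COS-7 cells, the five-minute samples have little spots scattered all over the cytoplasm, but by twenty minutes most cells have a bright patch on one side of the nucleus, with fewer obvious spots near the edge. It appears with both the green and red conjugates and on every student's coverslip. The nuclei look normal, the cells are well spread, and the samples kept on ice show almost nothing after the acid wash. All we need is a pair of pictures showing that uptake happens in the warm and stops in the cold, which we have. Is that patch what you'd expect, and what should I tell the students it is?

Yes, that's just what you'd expect. The patch is the perinuclear recycling compartment, a cluster of recycling endosomes gathered around the centrosome, which is why it sits on one side of the nucleus. It is often prominent in COS-7 cells.

Tell the students that the five-minute spots are mostly early endosomes, where acidity helps release the iron. Transferrin stays bound to its receptor, and while some returns straight to the surface, much travels inward along microtubules and collects in the patch before being recycled. The Golgi lives in the same neighborhood, so they may confuse the two.

For your figure, pair the twenty-minute image with the ice control, using identical exposure and display settings, and label the patch "perinuclear recycling endosomes."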